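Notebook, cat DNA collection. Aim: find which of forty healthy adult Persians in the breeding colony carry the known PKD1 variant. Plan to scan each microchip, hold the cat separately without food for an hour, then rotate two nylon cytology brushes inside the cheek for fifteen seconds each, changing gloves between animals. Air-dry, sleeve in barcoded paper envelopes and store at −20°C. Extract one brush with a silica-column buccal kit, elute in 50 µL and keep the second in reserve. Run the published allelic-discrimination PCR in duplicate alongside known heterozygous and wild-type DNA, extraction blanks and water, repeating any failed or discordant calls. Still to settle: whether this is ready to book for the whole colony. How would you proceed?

The first question is whether one brush supplies enough DNA. A cat cell holds roughly 5 to 6 picograms, so even ten thousand recovered cells would give about 50 nanograms, or 1 nanogram per microlitre of eluate. A 2 µL aliquot would then contain around 300 copies of each allele, far above the handful at which random dropout becomes likely. Duplicate reactions use little of the 50 µL, and the second brush covers an occasional poor yield.

Foreign DNA deserves thought because colony cats groom each other and share bowls. However, an hour of separation allows repeated swallowing to clear much of it, and brushing collects the cat's own epithelium in large excess. A true heterozygote carries the variant in half its copies, so trace transfer should not pull a wild-type sample into that cluster. Milk contamination is a concern for nursing kittens and does not apply here. Oral bacteria add DNA but should not compete in a specific feline assay.

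Degradation depends mainly on how long the brushes stay wet. Air-drying takes minutes to hours, whereas serious microbial spoilage generally takes days, and paper sleeves and freezing protect them further. The silica column should remove most food-derived inhibitors, with any remaining inhibition appearing as a failed call.

The lack of a homozygous mutant control is no real gap, since that genotype is considered lethal before birth. Heterozygous and wild-type DNA cover both expected outcomes. Apparent health does not undermine the survey either, because cats with the variant can remain well for years. A negative result excludes only this variant, which matches the stated aim.

None of these risks is large enough to warrant a change, and the likeliest failure, a weak sample, is both visible and recoverable. The plan is very likely to identify the carriers correctly, so book the whole colony and proceed as written.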